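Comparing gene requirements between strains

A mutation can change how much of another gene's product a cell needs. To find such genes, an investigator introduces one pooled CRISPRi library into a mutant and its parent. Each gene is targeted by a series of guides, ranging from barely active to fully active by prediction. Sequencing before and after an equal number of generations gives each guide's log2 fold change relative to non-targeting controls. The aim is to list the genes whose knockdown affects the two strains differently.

Two scores are needed. The familiar one, area between the fitness curves, suits gradual responses. However, a gene that is already very sensitive in the parent reaches the fitness floor with modest repression. If the mutation sensitizes it further, only the weakest guides can show the change. A gap occupying a tenth of the strength range shrinks tenfold on averaging.

Scale strength s from 0 to 1 and fit f(s) = B/(1 + exp(−H(s − M))) per gene and strain, where B is the plateau, H the steepness and M the midpoint. Permit negative M and leave f(0) free, since guides predicted to be inactive may still repress. Retain flat, deeply depleted curves.

For every gene, calculate mutant minus parent both as a mean across s and at s = 0. Obtain 95% intervals that include replicate variation, and accept a candidate if either excludes zero. Report the union, with direction and detecting score, applying any false discovery correction across both sets of tests.

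Where even the weakest guides saturate in both strains, consult an earlier timepoint or label the gene unresolved.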